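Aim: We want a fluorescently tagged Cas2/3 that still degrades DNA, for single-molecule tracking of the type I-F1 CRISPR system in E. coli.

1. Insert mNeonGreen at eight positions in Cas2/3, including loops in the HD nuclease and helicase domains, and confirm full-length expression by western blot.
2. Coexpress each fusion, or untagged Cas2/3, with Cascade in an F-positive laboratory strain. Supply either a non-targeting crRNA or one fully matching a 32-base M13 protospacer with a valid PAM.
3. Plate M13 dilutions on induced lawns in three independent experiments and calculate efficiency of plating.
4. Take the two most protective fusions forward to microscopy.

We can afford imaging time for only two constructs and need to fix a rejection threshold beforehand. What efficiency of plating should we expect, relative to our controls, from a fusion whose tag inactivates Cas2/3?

A fusion that cannot degrade DNA still leaves Cascade in the cell, loaded with a perfect match to M13. My first instinct is that such a lawn should plate like the non-targeting control, but that assumes binding alone costs the phage nothing. M13 enters as a single strand and then depends on a double-stranded replicative form for transcription and rolling-circle replication. Cascade can bind that form tightly and could obstruct either process, depending on the protospacer's position and strand.

I also have to consider which infections I would actually count. M13 does not lyse its host, and its plaques are only turbid patches of slowed growth. Infections that continue with a reduced yield may leave no visible plaque, so intact but repressed phage would score the same as destroyed phage. The plaques that remain could be mostly PAM or seed mutants already in the stock. Since these evade Cascade itself, their frequency would be similar with active or dead Cas2/3, and ranking the most protective fusions could amount to ranking noise.

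Could anything else give false protection? Loss of F would, but widespread loss should also show up on each fusion's non-targeting lawn, as would general toxicity. The western excludes a failure to make full-length protein, though it says nothing about activity. None of the listed controls shows what targeting Cascade does without a working nuclease, and insertions in the HD and helicase domains make that the comparison I need.

So I can't assume an efficiency near one. An inactive fusion could plate orders of magnitude below the non-targeting control, possibly as low as untagged Cas2/3. I am confident that the outline cannot exclude this, though unsure how large the effect will be for this spacer.

Before fixing a threshold, I would plate M13 on an HD active-site mutant with the same targeting crRNA and induction. If it plates far above untagged Cas2/3, I would reject fusions more than about tenfold above the untagged value, provided that cutoff stays well below the mutant. If the two overlap, I would choose the imaging constructs by loss of an unselected plasmid carrying the protospacer away from its origin and promoters.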